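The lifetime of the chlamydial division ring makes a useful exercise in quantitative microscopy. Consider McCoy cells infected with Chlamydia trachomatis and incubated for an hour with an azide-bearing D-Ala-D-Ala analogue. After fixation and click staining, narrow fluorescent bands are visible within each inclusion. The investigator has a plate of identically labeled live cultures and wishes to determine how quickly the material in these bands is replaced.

Most workers would wash, perhaps add unlabeled dipeptide, and wait for fading. This measures only net retention. An intracellular pool of probe can sustain incorporation even against excess competitor, keeping total fluorescence constant while division dims each bacterium. A short-lived ring thus imitates a permanent one.

The remedy is to arrest synthesis reversibly. Establish that 125 µM MP265 abolishes labeling, then compare chases containing inhibitor, vehicle, or competitor. Sample at 0, 5, 15, 30, 45 and 60 minutes and hourly thereafter. Free additional cultures from inhibitor at one hour, and examine them after 30 and 60 minutes without probe. Reappearing bands demonstrate a reservoir.

Fit the arrested cultures' integrated fluorescence per inclusion, less background, to L(t) = A·exp(−kt) + C. The half-life, ln(2)/k, applies to synthesis arrest, which may itself influence degradation. Counterstaining, viability testing and a second inhibitor guard against artifacts. Where arrested and untreated curves coincide, washing alone is sufficient.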